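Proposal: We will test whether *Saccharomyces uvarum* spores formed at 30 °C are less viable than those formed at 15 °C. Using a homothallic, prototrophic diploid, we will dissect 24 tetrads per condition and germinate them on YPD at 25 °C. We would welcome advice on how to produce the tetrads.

Review: One arm asks the organism to work near the edge of its range. At such edges, a normally unimportant choice of handling can decide whether a process happens at all.

Although 30 °C sounds ordinary, it is hot for this cold-tolerant species. Default to shaken acetate and you may have almost nothing to dissect, and wrongly declare meiosis impossible there.

The heat limit for sporulation depends on the method, for unknown reasons. At 30 °C, *S. uvarum* can reach about three-quarters sporulation on plates while managing a few percent in liquid. Try plates before settling for a cooler treatment.

Grow three colonies overnight in 5 mL YPD each at 25 °C, resuspend in 450 µL water, and spread 150 µL per acetate sporulation plate. Allow ten days. The evidence is narrow, so pilot your diploid in liquid too and compare four-spored asci. If plates win as expected, use them at both temperatures.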